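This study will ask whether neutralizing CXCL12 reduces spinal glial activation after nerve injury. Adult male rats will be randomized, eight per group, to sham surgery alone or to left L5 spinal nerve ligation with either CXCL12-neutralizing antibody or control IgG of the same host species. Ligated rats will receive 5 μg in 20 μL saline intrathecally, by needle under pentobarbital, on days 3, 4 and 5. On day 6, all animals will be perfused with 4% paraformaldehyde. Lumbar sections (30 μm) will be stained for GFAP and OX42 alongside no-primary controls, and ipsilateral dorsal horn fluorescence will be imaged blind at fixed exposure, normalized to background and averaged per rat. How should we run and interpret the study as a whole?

Let's start with what the injections do besides neutralizing CXCL12. We are putting 15 μg of foreign IgG near microglia that carry Fc receptors, with three punctures and three anaesthetics. Could that move GFAP or OX42? It could a little, but both ligated groups get the same load and handling, and three days is too short for much of an anti-IgG response. To mislead us, the two preparations would have to differ by an amount rivalling the strong response to ligation. That is unlikely if we match isotype and use low-endotoxin, azide-free stocks.

Next, we follow that IgG into the section. Paraformaldehyde fixes it in place, and OX42 is a mouse antibody, so if the injected antibody is also from mouse, our secondary could detect it. The same applies to the GFAP host. This would need substantial retention within the dorsal horn, whereas we expect most near the meninges and cord surface. Our no-primary controls test it directly, provided we take them from every group. We should also check raw background values, because a raised denominator would look like reduced activation. If those controls do light up, directly labelled primaries solve it.

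Finally, the shams receive no injections, so their difference from the IgG group includes both ligation and dosing. Any dosing contribution should be small beside ligation, and we can check it because injection effects should be roughly bilateral while the injury response is mainly ipsilateral.

So we run the study as planned, staining the groups together and taking matched L5 levels. We first confirm that both markers are higher in ligated IgG rats than in shams, then make the main comparison of anti-CXCL12 against IgG. Lower staining with clean no-primary controls means that neutralization reduced these markers of glial activation. No difference means that this dose, begun on day 3, did not measurably reduce them by day 6.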